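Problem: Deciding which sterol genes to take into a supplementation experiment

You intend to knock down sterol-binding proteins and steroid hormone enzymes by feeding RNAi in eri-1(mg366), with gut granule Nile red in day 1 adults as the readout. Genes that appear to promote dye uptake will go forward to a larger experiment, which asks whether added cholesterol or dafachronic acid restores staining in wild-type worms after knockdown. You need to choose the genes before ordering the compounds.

First action: Retest all the hits in N2 before choosing, including those that brighten eri-1. Knockdowns of obr-2 and daf-9 increase the signal in eri-1 but decrease it in N2 and several mutant backgrounds. Selecting only dim eri-1 wells would discard both, even though many other hits keep their direction and just lose strength.

Procedure:

1. Obtain four biological replicates in N2. Divide each clone's signal by the vector signal from the same strain, take the logarithm, and plot N2 against eri-1. Flag opposite signs. If scatter blurs weakened and reversed hits together, improve the replication before continuing.

2. Grow both strains in parallel on the flagged clones, splitting each bacterial culture between them and matching stages. Run empty vector and pgp-2 RNAi too. The latter should reduce staining.

3. Examine the worms for gut damage and developmental arrest, which deserves attention because steroid signaling governs development. If well-formed adults still give opposite responses, determine the whole-animal effect of losing the gene with a mutant allele or rescue.

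4. Pursue the cause only afterward, as it is not yet understood. RNAi in eri-1 may deplete targets further or enter normally resistant tissues, but run variation or the strain's physiology could be responsible instead. You can try diluting the RNAi bacteria, followed by gut-specific versus neuron-specific knockdown, although neither is a validated diagnostic here. Recovery of the N2 direction on dilution shows that strength matters, leaving depth and tissue coverage unresolved. Opposed gut and neuron effects implicate coverage.

Resolution: Advance genes whose knockdown dims both strains, even if N2 responds less. Disregard a reversal that fails to recur in parallel, since it probably came from the run. Where one recurs in healthy worms, retain the gene and document each strain's response. Advance it as a promoter of uptake if the mutant or rescue confirms that losing it lowers staining.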